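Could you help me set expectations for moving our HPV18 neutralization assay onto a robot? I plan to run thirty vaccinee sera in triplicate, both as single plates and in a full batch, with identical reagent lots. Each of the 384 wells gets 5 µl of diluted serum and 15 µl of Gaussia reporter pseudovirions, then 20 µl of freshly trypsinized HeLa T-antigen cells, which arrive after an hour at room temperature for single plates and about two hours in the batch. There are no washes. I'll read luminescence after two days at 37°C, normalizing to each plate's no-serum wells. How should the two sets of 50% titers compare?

Let's follow one well along a timeline. The batch gives serum and pseudovirions an extra hour together, so we should ask whether binding is still climbing when the cells arrive. It may be, because near the 50% point the antibody is very dilute and can take hours to equilibrate. If adding cells stopped the reaction, doubling the wait could raise titers by up to roughly twofold.

But adding cells only dilutes the mixture twofold, and we never wash the antibody away. HPV enters slowly and asynchronously, spending many hours on the cell surface, where antibodies can still neutralize it. Binding therefore continues at 37°C, and we are adding one hour to a window that is already several to many hours long. That should shift titers only slightly.

We might also lose some infectivity or a little volume during the longer wait. However, these capsids are stable at room temperature, covered plates evaporate little in an hour, and each plate's no-serum wells share the same delay. A change in overall signal largely divides out. Since the cells are freshly trypsinized in both formats, we need only keep them suspended during dispensing.

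So we should expect essentially the same 50% titers, with the thirty sera lying along the identity line and keeping their rank order apart from near ties. As a rough estimate, the geometric mean ratio of batch to single plates should be within about 20% of one, with most individual pairs agreeing well within twofold. The two-hour wait can stay as planned.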